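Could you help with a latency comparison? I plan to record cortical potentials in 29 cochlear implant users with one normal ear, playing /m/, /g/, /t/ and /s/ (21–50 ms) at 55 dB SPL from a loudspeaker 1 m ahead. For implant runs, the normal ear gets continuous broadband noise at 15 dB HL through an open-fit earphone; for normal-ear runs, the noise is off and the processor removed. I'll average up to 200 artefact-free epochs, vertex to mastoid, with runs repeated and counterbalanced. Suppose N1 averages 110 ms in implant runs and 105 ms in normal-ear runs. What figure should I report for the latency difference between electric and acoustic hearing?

The subtraction only compares electric with acoustic hearing if the normal ear cannot hear the speech during implant runs. Speech at 55 dB SPL corresponds to roughly 35–45 dB HL, and an open-fit earphone blocks very little of it. Your 15 dB HL noise is therefore roughly 20–30 dB weaker than the speech. Even allowing for their short duration, these sounds should remain audible and evoke an N1 through the normal ear.

The implant runs would thus record the implant plus a lightly masked normal ear. Noise alone can delay an acoustic N1 by several milliseconds, so you could obtain 110 versus 105 ms with no implant contribution. Averaging and counterbalancing cannot remove that bias.

Deliver the stimuli directly to the processor, accounting for the input delay, or use a sealed insert with adequate masking. Confirm that masking abolishes the response with the processor removed, then make the comparison.

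You should report no electric-versus-acoustic figure from this design, because the 5 ms only describes the difference between two conditions that both include acoustic hearing.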